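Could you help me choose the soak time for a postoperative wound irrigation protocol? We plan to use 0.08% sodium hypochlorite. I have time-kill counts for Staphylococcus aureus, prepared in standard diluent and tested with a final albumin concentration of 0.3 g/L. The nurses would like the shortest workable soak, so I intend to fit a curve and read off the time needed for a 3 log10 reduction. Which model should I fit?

Albumin alone at that level can overstate chlorine's killing by several logs, probably because exudate's peptides consume chlorine faster. Any model could therefore give too short a soak, while the albumin-erythrocyte load can overcorrect.

First repeat the curves with bacteria in broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L salt, at pH 7.2. Hold one volume with one of 3 g/L albumin for two minutes, then add eight of rinse. Neutralize at 1, 5 and 15 minutes. This approximation is lightly validated, so confirm your chosen time in equally diluted acute exudate.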